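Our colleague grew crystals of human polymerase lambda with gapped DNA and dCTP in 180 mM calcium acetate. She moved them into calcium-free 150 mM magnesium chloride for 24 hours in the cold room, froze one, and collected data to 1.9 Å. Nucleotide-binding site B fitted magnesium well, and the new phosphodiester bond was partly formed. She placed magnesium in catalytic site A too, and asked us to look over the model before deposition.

X-ray density reports the electrons at each site at the moment of freezing, and a calcium ion has 18 against magnesium's 10. Her assignment skips that evidence. Site B can exchange completely while site A stays roughly three-quarters calcium, even after a day. The new bond cannot settle the matter, since product accumulated throughout the soak.

She should rebuild site A as 0.7 calcium and 0.3 magnesium, then refine the occupancies with their sum at most one and B-factors near those of the coordinating atoms. Site B and the product fraction should refine independently. The starting ratio rests on little evidence, so she should confirm that other starts converge on the same answer.

Positive difference density or an unusually low B-factor in her original model would support calcium, as would an anomalous peak. A missing peak counts only if sulfur or phosphorus peaks show. Loosely restrained distances to oxygen should fall between magnesium's 2.1 Å and calcium's 2.3-2.5 Å for a mixture. She can then deposit, describing the occupancies as approximate.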